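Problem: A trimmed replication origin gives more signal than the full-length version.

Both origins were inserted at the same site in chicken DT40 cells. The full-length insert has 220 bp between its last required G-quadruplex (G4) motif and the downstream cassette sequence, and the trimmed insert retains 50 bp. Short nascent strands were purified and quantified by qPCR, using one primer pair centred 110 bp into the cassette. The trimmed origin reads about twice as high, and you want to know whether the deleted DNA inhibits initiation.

Likely cause: The deletion moved your amplicon. Its midpoint lies 330 bp from the G4 in the full-length origin but only 160 bp away in the trimmed one. Nascent strand abundance forms a peak even when the strands are a kilobase long, and a move of under 200 bp can change the signal about twofold. Position alone could explain your result.

Remedy: Measure both origins at the same distance from the G4, even though this takes different primers.

1. Set zero at the 3′ end of the last required G4, and count downstream along the G-rich strand.
2. Choose a distance, D, that gives an insert-specific amplicon in both constructs. Here, 330 bp is convenient. Always measure to the amplicon midpoint.
3. Place each midpoint D − L bp into the cassette, where L is the length between the G4 and the cassette. Keep the pair at 110 bp for the full-length origin, and design one at 280 bp for the trimmed origin. Match distances within about 20 bp.
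4. Calibrate each pair on genomic DNA from the corresponding line to control for efficiency.
5. Express enrichment relative to a strong endogenous origin in the same preparation, accounting for copy number. Measure background about 5 kb away.
6. Run every pair on every construct containing its target, in at least two independent clones, and plot enrichment against distance from the G4. Add pairs to obtain several matched distances.

Interpretation: Overlapping profiles suggest equal strength. A consistently higher profile for the trimmed origin supports a real gain. If the peak shifts or broadens, initiation may no longer be anchored to the motifs, so do not rank the origins from one amplicon. Replication timing is a useful but imperfect cross-check.

Do not simply halve the trimmed value. The evidence for the size of the position effect is thin, and only your own profiles will show how large it is here.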